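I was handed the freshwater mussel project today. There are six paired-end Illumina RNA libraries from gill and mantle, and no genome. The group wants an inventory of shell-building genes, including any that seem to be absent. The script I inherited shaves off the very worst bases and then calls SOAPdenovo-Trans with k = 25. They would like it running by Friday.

Raw reads carry miscalls and adapter remnants, and assemblers differ greatly in how much cleaning they need. Gentle trimming would suit Trinity or Trans-ABySS, but with this script's assembler and k-mer it can roughly halve BUSCO recovery. I could end up calling a shell gene absent when it simply failed to assemble.

Trinity would be my default. If we keep SOAPdenovo-Trans, I need Rcorrector first, followed by Trimmomatic to clip adapters and apply SLIDINGWINDOW:4:15 MINLEN:30. Correction alone won't do. I should warn the group that nearly a quarter of the reads may go, and that I won't relax the filter to rescue them.

I shouldn't write the program off, either. With strictly filtered input, k = 21 or several k-mers can equal or surpass Trinity's completeness, so I'll run those beside it.

The evidence for this sensitivity is narrow and comes from plants. For our mussels, I'll assemble the same libraries under both trimming regimes and judge by BUSCO genes, complete open reading frames and reads mapping back.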